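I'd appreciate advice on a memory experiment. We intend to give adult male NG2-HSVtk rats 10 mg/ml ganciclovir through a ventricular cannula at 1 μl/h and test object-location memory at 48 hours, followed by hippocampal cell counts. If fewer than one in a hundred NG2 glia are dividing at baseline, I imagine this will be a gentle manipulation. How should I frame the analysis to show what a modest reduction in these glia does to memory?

Reframe it, because the reduction will be far from modest. Two days of this infusion removes more than 99% of hippocampal NG2 glia in these rats. Ganciclovir does mainly kill dividing cells, but baseline division is a poor guide once cells start dying. Probably each round of loss draws more survivors into division.

The larger problem for a memory test is what accompanies the ablation. Inflammatory cytokine expression climbs within a day, and by your test time around three quarters of hippocampal neurons are damaged or lost, with wide variation. You could not attribute poor performance to missing glia alone.

Labs do not all get the same results, so establish your depletion before starting behavior. Infuse transgenic littermates for two days with drug or vehicle, and compare the density of NG2/Olig2 double-positive cells in the infused-side hippocampus. Requiring Olig2 excludes pericytes.

Assess neurons in the same brains, and write your hypothesis as the effect of near-total NG2 glial ablation together with neuronal injury.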